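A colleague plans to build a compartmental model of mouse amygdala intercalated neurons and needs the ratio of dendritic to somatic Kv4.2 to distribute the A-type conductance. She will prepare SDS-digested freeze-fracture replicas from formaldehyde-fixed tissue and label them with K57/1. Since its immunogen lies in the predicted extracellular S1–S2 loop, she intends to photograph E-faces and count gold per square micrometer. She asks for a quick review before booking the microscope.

The ratio should come from P-faces. In aldehyde-fixed intercalated neurons, K57/1 labels the protoplasmic face of the replica, despite the position of its immunogen. An E-face survey would divide one background density by another, and the model would inherit a meaningless conductance gradient.

She should label at 2.5 μg/ml and begin by photographing both faces, with Kv4.2 knockout replicas processed alongside. Further replicas should receive the antibody against C-terminal residues 454–469 at 1.6 μg/ml. P-face gold that vanishes in the knockout and follows the C-terminal pattern is specific and belongs in the count. For each compartment, she should divide P-face particles by P-face area, then divide the dendritic density by the somatic density within each animal.

Why the antibody labels this face is unsettled, and the knockout cannot show which epitope it binds, so the images give her no grounds to redraw the channel. Her model needs only the relative distribution. She should book the session for both faces and scale the conductance from the validated P-face ratio.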